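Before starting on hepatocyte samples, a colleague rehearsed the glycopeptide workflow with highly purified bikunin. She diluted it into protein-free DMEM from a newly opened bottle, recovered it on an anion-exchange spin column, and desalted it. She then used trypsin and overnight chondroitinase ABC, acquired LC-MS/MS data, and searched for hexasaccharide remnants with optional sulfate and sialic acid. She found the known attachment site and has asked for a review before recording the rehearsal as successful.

Anion exchangers collect nucleic acids along with glycosaminoglycans, because both carry dense negative charge. When medium has been on cells, the DNA and RNA recovered this way can hold back chondroitinase until octasaccharides outnumber hexasaccharides. Such samples call for nuclease before the lyase, or at least a search that includes longer remnants.

Her DMEM came straight from the bottle, and the only thing she added was purified protein. No cells had shed anything into it, so that source of inhibition is absent. Her digestion was appropriate, and the 993.2809 Da remnant with its sulfated and sialylated variants was the right search target. There is no reason to repeat the preparation with benzonase.

She should finish with the ordinary checks. The precursor should fall within the instrument's mass tolerance, backbone fragments should support the peptide, and the spectrum should contain the oxonium ion near m/z 362.11 from the unsaturated disaccharide. If those hold, she can record a successful identification. The hepatocyte medium will have been on cells, so its preparation should include nuclease.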